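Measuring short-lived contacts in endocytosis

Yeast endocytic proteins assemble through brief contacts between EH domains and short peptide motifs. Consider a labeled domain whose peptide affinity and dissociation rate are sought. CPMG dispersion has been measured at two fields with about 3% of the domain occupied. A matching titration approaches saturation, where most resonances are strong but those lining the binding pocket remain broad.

Persistent broadening suggests that even this small ligand samples several bound conformations, raising the bound R2. Forcing equal R2 values then depresses the fitted population and inflates Kd, although |Δω| remains correct. The remedy is to impose the population from the titration Kd and let each state's R2 vary. For total sites P and peptide L, pB = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd. The refitted kex gives koff = (1 − pB)kex. Order-of-magnitude Kd errors are possible, but their frequency is unknown, so also run the conventional fit, compare its Kd with the titration, and report both off-rates.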